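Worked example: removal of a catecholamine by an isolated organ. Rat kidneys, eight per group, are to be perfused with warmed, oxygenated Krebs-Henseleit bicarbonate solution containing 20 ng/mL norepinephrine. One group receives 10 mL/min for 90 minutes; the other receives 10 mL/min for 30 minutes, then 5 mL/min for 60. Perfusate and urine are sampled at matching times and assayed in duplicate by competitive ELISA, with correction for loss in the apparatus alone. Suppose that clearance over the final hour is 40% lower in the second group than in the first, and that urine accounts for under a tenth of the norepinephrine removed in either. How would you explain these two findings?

Organ clearance equals perfusate flow multiplied by the fraction extracted in one pass. Halving flow with unchanged extraction would lower clearance by 50%. A fall of 40% means that extraction is 0.6/0.5, or 1.2 times, as high at the lower flow. This is expected when removal is efficient and depends largely on delivery, with slower transit allowing slightly more uptake. As a rough illustration, a well-mixed organ with a constant intrinsic clearance of 20 mL/min would clear 6.7 mL/min at the higher flow and 4.0 mL/min at the lower.

An isolated kidney does deteriorate during 90 minutes of artificial perfusion, which could also lower clearance. However, both groups are compared over the same final hour, so shared ageing cannot create the difference. Extra injury at low flow is conceivable, because cell-free buffer carries little oxygen. To be the main explanation, though, it would have to remove a large share of uptake capacity in a kidney whose clearance was otherwise insensitive to flow. Lower flow also reduces filtration and the oxygen cost of sodium reabsorption, and these kidneys extract a greater fraction of what reaches them. Some contribution is possible, but the figures require no loss of function.

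Norepinephrine also oxidises in warm, oxygenated buffer, which could masquerade as non-urinary removal. The apparatus-only correction accounts for that loss, and any residual error is unlikely to approach nine tenths of the total.

The lower clearance is therefore best explained by flow-dependent removal: less norepinephrine is delivered, and a modest rise in extraction only partly compensates. The small urinary share shows that excretion of intact amine is a minor route. Most is taken up by renal cells and sympathetic nerve endings, then metabolised by catechol-O-methyltransferase and monoamine oxidase or stored. Any metabolites passing into urine would go largely uncounted by a norepinephrine-specific ELISA.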